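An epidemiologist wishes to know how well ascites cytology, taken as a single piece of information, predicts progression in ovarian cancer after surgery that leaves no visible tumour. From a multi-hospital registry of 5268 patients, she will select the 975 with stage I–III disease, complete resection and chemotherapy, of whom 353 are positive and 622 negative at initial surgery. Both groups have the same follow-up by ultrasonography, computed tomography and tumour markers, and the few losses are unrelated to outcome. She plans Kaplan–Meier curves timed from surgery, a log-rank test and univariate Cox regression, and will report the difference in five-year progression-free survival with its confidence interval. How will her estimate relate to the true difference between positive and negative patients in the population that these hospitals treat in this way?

I first wonder about confounding, since positive cytology tends to accompany higher stage and particular histologies. That could account for a good part of the gap, but she is asking how well cytology predicts when taken alone. Whatever it conveys about stage is legitimately part of that prediction. Adjustment would answer a different question, about its added value.

Next I consider that chemotherapy begins after surgery, while her clock starts at surgery. Patients must survive long enough to be treated, which excludes some very early events. But that interval is usually only weeks, few patients progress so soon after complete resection, and her target population is precisely those who receive this treatment. I see little room for distortion of a five-year difference.

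Could progression simply be found sooner in one group? That would need unequal surveillance, whereas both have the same follow-up, and the few losses are unrelated to outcome. Delays between visits should barely affect the five-year figures.

I therefore expect her estimate to be essentially unbiased for the true difference between positive and negative patients treated this way in these hospitals. With 353 and 622 patients, the 95% interval should be roughly six to seven percentage points either side, somewhat wider if many have not yet reached five years. Positive patients will probably fare worse, and she can report the gap as the unadjusted prognostic difference, without implying that it is causal or independent of stage.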